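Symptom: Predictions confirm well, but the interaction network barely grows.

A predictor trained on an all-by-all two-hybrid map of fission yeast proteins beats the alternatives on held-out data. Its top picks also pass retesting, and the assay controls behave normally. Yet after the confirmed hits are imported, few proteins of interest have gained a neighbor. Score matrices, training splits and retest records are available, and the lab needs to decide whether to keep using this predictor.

Count the pairs with identical protein identifiers in each model's top list, held-out hits and confirmations. Self-interactions can be tens of times denser than other interactions. A model that favors them scores well and passes retesting, yet each homodimer adds no neighbor. Counting distinct proteins will not reveal this.

If self-pairs are rare in every list, masking will change little, so look elsewhere, starting with the import. Otherwise, proceed as follows.

1. Strip the diagonal and training pairs from all candidates, and self-interactions from the held-out positives. Refill each list to its original length, then recalculate precision and precision-recall area.
2. Check the survivors against a degree-product baseline, stratifying by degree to expose reliance on hubs.
3. Judge self-pair predictions separately, against random self-pairs and those ranked by training degree.
4. Assay the reranked list with positive and random references. Report positives/(positives + negatives) by pair type, listing autoactivators and failed tests separately.

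The drop after masking cannot be predicted, so measure it. Keep the model for partner finding only if it still leads.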